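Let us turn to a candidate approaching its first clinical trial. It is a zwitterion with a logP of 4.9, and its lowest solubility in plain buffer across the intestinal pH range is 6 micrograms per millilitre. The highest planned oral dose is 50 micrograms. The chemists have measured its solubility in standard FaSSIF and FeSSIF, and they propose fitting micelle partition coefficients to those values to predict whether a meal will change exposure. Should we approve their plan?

The dose is just fifty micrograms. Multiply the buffer solubility by a nominal 250 millilitres and you have room for 1,500 micrograms. The fluid could dissolve thirty doses before we add a single micelle.

Why might you have hesitated? When a lipophilic zwitterion depends on micelles to dissolve, their composition matters. Standard media contain no fatty acids, and oleic acid can bring fasted solubility down by roughly half while raising or lowering fed solubility according to pH. Standard coefficients may then promise too much fasted exposure and too small a food effect. The evidence is narrow, so with a dose of hundreds of milligrams we would check directly, measuring both media with and without oleic acid and cholesterol and fitting each pair on its own.

That error, however, needs fasted absorption to be limited by solubility. Here you could halve the micellar contribution, or remove it entirely, and the dose would still dissolve. So we approve the plan. Fit the neutral and ionized coefficients to the standard measurements, and run the fasted and fed simulations.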